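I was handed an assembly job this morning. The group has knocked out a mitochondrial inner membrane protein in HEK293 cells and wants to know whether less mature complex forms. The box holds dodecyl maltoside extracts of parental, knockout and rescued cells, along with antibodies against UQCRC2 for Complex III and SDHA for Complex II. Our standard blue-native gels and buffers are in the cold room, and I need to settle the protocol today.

Is there any reason to avoid the usual gel? I would have one if I were scoring ATP synthase. Coomassie G-250 can pull its F1 head away from Fo, and the released head passes for an assembly intermediate. Trying other detergents with the dye still present would leave that doubt open, so I would use high-resolution clear-native PAGE from the outset.

These antibodies, though, report on Complexes III and II. Blue-native immunoblotting is suitable for both, and neither antibody detects F1. Even if some ATP synthase comes apart in my lanes, it will contribute nothing to the bands I measure. I will go ahead with the standard protocol.

First I will confirm that the three extracts were made at the same detergent-to-protein ratio. Then I will load equal protein, run the gel cold, transfer it and probe for UQCRC2. SDHA can serve as the loading reference, provided that it is steady against total protein. If the mature Complex III dimer falls in the knockout and returns with rescue across independent preparations, I will read that as reduced assembly or stability.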